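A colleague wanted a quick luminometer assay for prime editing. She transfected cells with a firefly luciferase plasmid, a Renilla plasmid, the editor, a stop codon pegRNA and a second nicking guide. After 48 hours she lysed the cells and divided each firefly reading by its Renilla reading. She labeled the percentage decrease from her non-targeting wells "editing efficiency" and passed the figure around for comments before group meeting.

The figure supports the label "reduction in luciferase activity," with a note that editing is unmeasured and probably lower. Bringing a nickase to a reporter can depress its protein output even when no stop is written. Her comparison wells lack that targeting, and dividing by Renilla cannot be trusted to cancel it. Steady firefly mRNA would not settle the matter either, since protein can fall while transcripts hold level. The mechanism is unknown, and she must measure the size of the effect in her own assay.

She should rerun both conditions beside a third containing H840A nickase with no reverse transcriptase, the same pegRNA and the same second guide. Parallel wells should supply DNA at the time of lysis.

One minus the nickase-to-non-targeting signal ratio gives the background. One minus the editor-to-nickase ratio estimates the loss due to editing. This estimate is unvalidated and assumes multiplying effects, equal background from both enzymes, and no light from edited copies.

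The efficiency itself should come from amplicon sequencing, as precisely edited reads over all aligned reads, with indels shown separately.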